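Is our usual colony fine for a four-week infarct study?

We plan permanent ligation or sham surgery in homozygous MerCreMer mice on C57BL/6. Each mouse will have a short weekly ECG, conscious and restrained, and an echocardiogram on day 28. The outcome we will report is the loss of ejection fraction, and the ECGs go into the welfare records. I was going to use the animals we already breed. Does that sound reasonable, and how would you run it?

A hasty verdict of "change strains" would cost you months of breeding and more dead mice, all to protect a measurement you aren't making.

That advice belongs to studies of heart rate variability. In restrained MerCreMer mice, variability changes little after ligation on C57BL/6, while in C57BL/6 × 129/Sv hybrids it falls roughly 60–80% below unoperated controls. Not every lab gets the same result, so anyone with that endpoint should compare their own infarcted and sham C57BL/6 mice, and pilot hybrids if no fall appears.

Your outcome is ejection fraction, and infarction does reduce it in C57BL/6. Run the study in the ordinary way:

1. Set group sizes from the smallest loss of ejection fraction that matters to you and the scatter of your echo measurements. Add enough animals to cover your usual surgical losses.

2. Randomize mice to ligation or sham surgery, balancing age and sex. Give both groups the same anesthesia, pain relief and aftercare.

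3. Take the weekly ECGs for your welfare records, and log every death or early euthanasia by group.

4. On day 28, image all mice under the same conditions, keeping body temperature and any anesthesia consistent, because both affect cardiac function.

5. Have someone blind to the groups measure left ventricular end-diastolic volume (EDV) and end-systolic volume (ESV) over several beats. Ejection fraction, as a percentage, is 100 × (EDV − ESV) / EDV.

6. Confirm the infarcts by histology, applying exclusion rules written before surgery.

7. Compare ligated with sham mice, using one value per animal, and report the difference with its confidence interval alongside survival.

Go ahead with the C57BL/6 mice you already breed.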